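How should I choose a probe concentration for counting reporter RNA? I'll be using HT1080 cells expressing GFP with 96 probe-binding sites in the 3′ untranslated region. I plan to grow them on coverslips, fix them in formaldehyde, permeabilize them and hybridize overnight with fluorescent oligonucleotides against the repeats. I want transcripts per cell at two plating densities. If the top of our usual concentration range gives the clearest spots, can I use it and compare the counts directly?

Yes. Use the concentration that gives clear, separate spots against a low background.

Probe dose does affect expression of this reporter in one setting. When ratiometric beacons, which are probes for live imaging, are electroporated into these HT1080 cells at 1.6–4.8 µM, reporter mRNA and protein are higher at 24 hours. People doing that experiment should load 0.4–0.8 µM and count between 30 minutes and 5 hours afterward.

Your cells, however, meet the probe only after formaldehyde. You are doing ordinary fluorescence in situ hybridization, and transcription and regulated RNA turnover have stopped before hybridization begins. The explanation for the live-cell rise is still uncertain, but it makes no difference to you, since a fixed cell cannot respond by accumulating more RNA. The live-cell dose range and time window do not apply to your overnight incubation, and you need no extra expression control.

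Stain both plating densities with the same probe concentration, acquire the image stacks with the same settings and apply your usual spot-calling procedure. Then compare transcripts per cell directly, as you planned.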